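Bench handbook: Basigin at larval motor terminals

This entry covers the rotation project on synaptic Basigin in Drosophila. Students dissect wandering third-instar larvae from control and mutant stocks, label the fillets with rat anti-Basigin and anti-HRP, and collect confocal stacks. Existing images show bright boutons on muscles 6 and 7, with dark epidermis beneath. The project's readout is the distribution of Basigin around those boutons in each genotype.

Basigin's response to staining order depends on the tissue. Fixation before the primary can abolish detectable epidermal signal while leaving neurons and neuromuscular junctions well labeled. A question about epidermis therefore calls for 15 minutes of primary on live fillets before fixing. This project measures only neuromuscular junctions, so use the ordinary fixed-first procedure.

1. Dissect and pin both genotypes in saline during the same session. Keep muscles 6 and 7 intact, since tearing them damages the terminals you will measure.
2. Fix in 4% paraformaldehyde for 18 minutes at room temperature with gentle shaking. This preserves bouton shape, and junctional Basigin remains detectable.
3. Wash out the fixative, then permeabilize and block in buffers containing Tween-20. Try 0.3%, which is a starting value. The rat antibody is reported to need Tween instead of Triton X-100, whichever tissue you study.
4. Incubate with rat anti-Basigin and anti-HRP, using one antibody mixture for both genotypes so that they are comparable. Anti-HRP outlines the terminal independently of its Basigin content.
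5. Carry along a fillet without anti-Basigin. It reveals background from the secondary antibody and the tissue itself.
6. Wash, add secondary antibodies, wash again and mount. Continue to avoid Triton, because the detergent preference applies to these buffers too.
7. Set the exposure on the junctions, below saturation, and hold it constant. They are the right reference because they are the structures being measured.
8. Locate boutons in the HRP channel and compare the surrounding Basigin between genotypes. Selecting them this way avoids favoring the brightest Basigin signal.

The dark epidermis is expected and gives no reason to repeat the staining. It says nothing about whether epidermal cells contain Basigin, so confine the report to the motor terminals.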